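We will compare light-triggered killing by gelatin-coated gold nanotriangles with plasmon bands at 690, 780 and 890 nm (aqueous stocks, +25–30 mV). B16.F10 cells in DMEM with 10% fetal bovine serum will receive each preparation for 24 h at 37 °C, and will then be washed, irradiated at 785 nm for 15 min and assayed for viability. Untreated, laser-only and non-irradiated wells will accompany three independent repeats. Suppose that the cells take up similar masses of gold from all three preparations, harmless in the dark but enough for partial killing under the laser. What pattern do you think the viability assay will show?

Viability should be lowest in irradiated cells given the 780 nm triangles, with less killing by the 690 and 890 nm preparations. Non-irradiated wells should stay near untreated values, as should laser-only wells at a moderate irradiance.

At similar gold loading, heating depends mainly on absorption at 785 nm. The 780 nm band is almost exactly on resonance, while the others are about 100 nm away. Their order relative to each other depends on band width and scattering. Because killing is partial, differences in heating should show up in viability.

Aggregation in DMEM could upset this ranking if it largely erased the spectral differences. Salt will screen the positive charge, but gelatin also stabilises the particles sterically, and adsorbed serum proteins usually help keep them dispersed. A protein layer typically shifts the band by only a few tens of nanometres at most. Clustering inside endosomes may broaden the bands and narrow the gaps, but is unlikely to remove the advantage, and uptake is similar by assumption. The design is a sound comparison of the three preparations.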